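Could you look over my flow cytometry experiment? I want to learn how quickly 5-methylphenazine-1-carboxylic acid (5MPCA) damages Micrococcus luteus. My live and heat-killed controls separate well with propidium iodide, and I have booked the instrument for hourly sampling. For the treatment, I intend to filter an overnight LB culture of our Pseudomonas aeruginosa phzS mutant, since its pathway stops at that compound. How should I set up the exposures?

Harvesting from a blocked mutant is the standard way to obtain an intermediate, but this mutant's supernatant may contain hardly any 5MPCA. Unstained cells could mean no exposure, while stained cells could reflect other Pseudomonas products.

Change the producer first. Use E. coli K-12 constitutively expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998, on a low- to medium-copy plasmid. Keep that damaged gene, since leaving it out is untested.

Shake overnight in LB at 30 °C alongside empty-vector, phzA-G-only and intact-pathway controls. Selection supports yield, so retain it if Micrococcus tolerates the antibiotic, and equalize carryover. Spin at 7,000 × g for five minutes and filter at 0.22 µm.

Success varies between labs, so look for m/z 239.0815, within 10 ppm, by positive-mode LC-MS.

Just before exposure, bring every filtrate to 5 mM dithiothreitol to boost activity, having first titrated the reductant alone on your cells. Dilute twofold from undiluted filtrate and aerate well, because activity needs oxygen. Attribute damage beyond the controls to 5MPCA plus its red derivatives.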